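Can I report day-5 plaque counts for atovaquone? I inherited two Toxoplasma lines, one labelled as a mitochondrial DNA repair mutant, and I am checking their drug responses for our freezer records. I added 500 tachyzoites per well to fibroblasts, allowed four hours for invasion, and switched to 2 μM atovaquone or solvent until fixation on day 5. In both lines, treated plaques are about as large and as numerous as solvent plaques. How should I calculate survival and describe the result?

Best answer: Yes, use the counts you have. For each line, average the replicate wells and calculate percent survival as 100 × treated plaques / solvent plaques. Count under a stereomicroscope, include the small plaques, and report the concentration and fixation day.

An early endpoint misleads when parasites survive atovaquone but multiply too slowly to clear the monolayer, as can happen with impaired mitochondrial DNA repair. The treated wells then look empty despite holding healthy vacuoles, and they need about 12 days in drug before scoring. Your treated wells already match the controls in plaque size and number, so there are no missing plaques to wait for. Another week would only let them merge.

Plentiful plaques at day 5 suggest resistance. Since both lines behave this way, confirm that the same drug stock suppresses a known sensitive strain, if you have not already done so, before entering that word in your records. Then repeat the assay on independent occasions with the same five-day schedule.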